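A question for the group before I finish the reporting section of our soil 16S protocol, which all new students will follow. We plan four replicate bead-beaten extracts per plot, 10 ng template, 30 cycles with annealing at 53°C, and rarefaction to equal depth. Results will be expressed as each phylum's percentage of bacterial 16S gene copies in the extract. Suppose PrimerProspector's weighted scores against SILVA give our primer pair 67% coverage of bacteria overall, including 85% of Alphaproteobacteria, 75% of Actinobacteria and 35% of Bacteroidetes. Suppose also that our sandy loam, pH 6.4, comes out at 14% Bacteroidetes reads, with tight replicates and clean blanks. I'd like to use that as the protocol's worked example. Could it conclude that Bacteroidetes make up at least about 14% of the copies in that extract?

Your argument is tempting because 35% coverage is well below the overall 67%, which suggests that Bacteroidetes are undercounted. But percentages share a denominator. Missing Bacteroidetes pushes their share down, while missing other bacteria pushes it up. So 14% is a floor only if the Bacteroidetes copies in this extract are recovered no better, on average, than the other copies.

Do the scores establish that? They count SILVA entries, including many gut and marine lineages, whereas your soil may be dominated by a few families such as Chitinophagaceae. Those could fall mostly inside or mostly outside the covered 35%. If the database figures applied directly, 14% of reads would correspond to about 27% of copies. If instead your local Bacteroidetes all amplified while, for illustration, 67% of all copies did, a true share of about 9.4% would give the same reads. Both fit what you have described.

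Then I'd ask how closely a predicted miss corresponds to a real one. Very stringent annealing excludes mismatched templates, while permissive annealing lets many through. Depending on your primers and where the mismatches lie, 53°C may rescue much of the supposedly missed group. That alone would tend to move the reads toward the true share, but it would also erode the margin your floor relies on. Other biases could then decide the direction. For example, GC-rich Actinobacteria can amplify poorly, which over 30 cycles risks inflating the Bacteroidetes share.

Lysis efficiency and operon number don't trouble me, because you have limited the claim to gene copies in the extract. Tight replicates and clean blanks argue against noise and contamination, but a consistent PCR bias would repeat in all four extracts, and rarefaction would preserve it.

The true share may well exceed 14%, but I'm confident these data don't establish a minimum, so I would leave out "at least". Label the results as percentages of reads, and have the example say: "Bacteroidetes made up 14% of bacterial 16S reads with this primer pair and protocol. Their share of gene copies in the extract may be higher or lower."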